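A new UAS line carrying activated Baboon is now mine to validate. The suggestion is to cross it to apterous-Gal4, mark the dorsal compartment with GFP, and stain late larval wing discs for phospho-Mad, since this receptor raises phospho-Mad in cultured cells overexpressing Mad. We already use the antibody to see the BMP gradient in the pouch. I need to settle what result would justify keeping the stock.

If I demand a brighter dorsal compartment, I'll throw out a good line. In the wing pouch, activated Baboon lowers phospho-Mad enough to remove the gradient. Dorsal loss is what I should expect.

That makes the first comparison the important one. I'll stain driver-only and Baboon discs side by side and image them without changing settings. At the normal peaks near the anterior-posterior boundary, I'll subtract background and divide dorsal intensity by ventral intensity, getting one ratio per disc. Thickveins RNAi under the same driver will show me what losing BMP signaling looks like. A reduced ratio with ventral staining preserved means inhibition, while blank controls mean I must redo the stain.

Second, I want to see this insertion produce phospho-Mad. Baboon's preferred substrate, dSmad2, restricts its action on Mad, so I'll cross in dSmad2 RNAi and also run that RNAi alone. A working line will give strong staining throughout the dorsal domain only in the combination.

Third, I'll add Thickveins RNAi to that combination. The signal exposed by removing dSmad2 persists without this BMP receptor, so mine should too.

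Do I need extra Punt? Together with activated Baboon, this type II receptor gives domain-wide phospho-Mad, and on its own it doesn't. If I pursue that, I'll need a Punt-only control and evidence that the signal requires Thickveins before saying BMP signaling has been restored. Validation doesn't depend on it, so those crosses can wait.

I also won't substitute adult wings for the disc stain, as the transgene's adult defects require Mad. And the stock record should describe an overexpression effect, since endogenous Baboon doesn't detectably suppress disc phospho-Mad and its normal role is a question for mutants.

I'll keep the line if it darkens the dorsal pouch alone, lights it up with dSmad2 RNAi, and still does so after Thickveins knockdown.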